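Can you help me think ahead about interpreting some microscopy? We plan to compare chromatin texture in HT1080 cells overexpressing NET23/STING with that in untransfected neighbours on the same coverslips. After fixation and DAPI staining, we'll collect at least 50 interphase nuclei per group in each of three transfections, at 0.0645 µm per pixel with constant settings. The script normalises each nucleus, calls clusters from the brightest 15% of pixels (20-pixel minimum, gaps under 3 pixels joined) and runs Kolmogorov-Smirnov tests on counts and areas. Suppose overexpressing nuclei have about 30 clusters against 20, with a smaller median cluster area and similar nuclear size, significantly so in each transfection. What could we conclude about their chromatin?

Taking the brightest 15% of pixels gives similarly sized nuclei about the same total area to divide into clusters. More clusters will therefore tend to be smaller, so your counts and areas are two views of one finding: how finely the brightest chromatin is divided.

Could the script's settings have manufactured that difference? Three pixels is about 0.19 µm, and a 20-pixel spot is about 0.33 µm across. Both are near the optical resolution limit, so you are mainly joining unresolved gaps and discarding specks. As a rough estimate, a 150 µm² nucleus would supply 5,400 selected pixels, averaging 270 per cluster with 20 clusters and 180 with 30, far above your minimum. A different percentile would change the absolute counts, but the same rule applies to both groups and is insensitive to overall staining brightness. With shared coverslips, constant imaging and similar nuclear sizes, it would need a real difference in pattern to return 50% more clusters in all three transfections.

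You could conclude that NET23/STING-overexpressing cells have reproducibly altered chromatin texture, with their most DAPI-dense chromatin distributed among more numerous, smaller domains than in their neighbours. That describes the arrangement of dense chromatin, since the method fixes its total share of the nucleus. Report the roughly 30 versus 20 clusters with your settings, and show each transfection as a separate replicate.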